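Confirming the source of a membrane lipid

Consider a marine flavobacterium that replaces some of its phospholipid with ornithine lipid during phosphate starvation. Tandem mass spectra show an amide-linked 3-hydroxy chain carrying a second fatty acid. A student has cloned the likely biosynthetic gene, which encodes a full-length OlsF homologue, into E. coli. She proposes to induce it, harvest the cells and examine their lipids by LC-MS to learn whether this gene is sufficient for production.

The candidate belongs to the OlsF family, which draws its acyl chains from acyl-ACP. Growing E. coli continually makes these donors, including the 3-hydroxy forms, during fatty acid synthesis. The student's proposal is therefore sound.

Whole-cell screening becomes unreliable with adenylating candidates, such as GH3-like proteins, which use free fatty acids and may produce nothing detectable in the host. Those are best tried first in lysate with ATP, magnesium, amino acid and detergent-dispersed acids, both plain and hydroxylated. Nothing about her gene calls for that extra work.

She should induce the expression strain and an empty-vector strain under identical conditions, collect equal amounts of cells and perform Bligh–Dyer extractions. Because OlsF carries out both acylations, the main target is diacylated ornithine lipid. She should allow for several chain combinations, since the host's fatty acids differ from those of the marine organism, and verify the headgroup by fragmentation. Product found only in the expression strain shows that the gene is sufficient in this host. If none appears, protein expression and solubility are the first things to check.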